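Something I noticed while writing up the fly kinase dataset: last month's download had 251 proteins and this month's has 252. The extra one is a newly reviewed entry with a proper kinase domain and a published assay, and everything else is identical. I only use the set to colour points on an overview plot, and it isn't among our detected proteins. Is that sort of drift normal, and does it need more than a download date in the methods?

Yes, that's normal. Databases gain entries as curators review them, and one well-supported addition is just what you'd expect. Since the protein isn't among those you detected, your plot is identical with either download and nothing needs rerunning.

The date is nearly enough. For the methods, I'd give:

- The database and release number, if there is one, alongside the download date.
- The query or filters that defined a kinase, including the organism and any restriction to reviewed entries.
- The number of proteins in the version you actually used.

Keep that download with your plotting script and carry on with the write-up. The extra entry doesn't need a mention.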